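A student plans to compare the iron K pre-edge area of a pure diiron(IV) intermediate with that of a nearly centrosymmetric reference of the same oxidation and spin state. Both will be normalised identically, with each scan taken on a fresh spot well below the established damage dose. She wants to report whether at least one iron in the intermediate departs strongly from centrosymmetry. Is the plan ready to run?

Photoreduction is the usual fear, but the low dose on fresh spots deals with it.

A subtler concern is her reliance on a lone signal that several species could produce. Such signals invite mistaken identity, as when an antibody lights up an unknown protein beside tubulin and a defective tubulin-modifying enzyme appears active. With diiron cores, distortion of a closed bis-μ-oxo unit can multiply the calculated area by about four, imitating an open core with a terminal oxo. Choosing between those takes the Fe–Fe distance and Mössbauer evidence.

The error, however, requires a claim that is true of one candidate and false of the other. Hers is true of both, because both gain intensity through the 3d–4p mixing that loss of centrosymmetry allows. She is asking about the very property that area reports. She should run the plan as written, integrate both pre-edges, and report a severalfold excess as strong distortion at one or both irons.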